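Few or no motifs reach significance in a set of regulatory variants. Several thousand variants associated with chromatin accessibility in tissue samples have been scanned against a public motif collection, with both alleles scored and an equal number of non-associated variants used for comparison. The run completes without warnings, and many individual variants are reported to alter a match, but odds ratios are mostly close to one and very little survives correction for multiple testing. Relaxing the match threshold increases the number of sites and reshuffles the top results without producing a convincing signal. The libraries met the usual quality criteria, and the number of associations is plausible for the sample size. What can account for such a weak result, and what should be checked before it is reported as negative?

The likeliest explanation is dilution. Most associated variants merely tag a causal one through linkage disequilibrium, and almost any variant alters some motif match, so the two sets look alike. Relaxing the threshold adds more chance matches. Keep one lead or fine-mapped variant per peak, require it to lie inside that peak, ideally within 250 bp of the summit, and return to a match threshold near p = 0.0001.

Next, consider the comparison. An equal number of controls gives noisy counts for individual motifs. Use ten or more per variant, drawn from tested peaks and matched on allele frequency, GC, accessibility and summit distance. Collapse redundant motifs into families and keep those with expressed members to reduce the testing burden.

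Mixed tissue can also hide factors active in one cell type, because unrelated variants and unbound matches elsewhere swamp their signal. If a single-cell ATAC atlas exists for the same tissue and stage, even from other individuals, repeat the test within each cell type's accessible regions. Restrict both associated and control variants to those regions, or ordinary motif content will look like enrichment, and correct across all motif and cell type combinations.

The quickest diagnostic is to correlate the signed motif score change with the allelic effect for CTCF and a known tissue regulator. Agreement that strengthens near summits indicates dilution. No agreement even there calls for checking genome build, coordinates and effect allele coding, which can all be wrong without warnings.

If positive controls work and other motifs remain flat, report odds ratios with confidence intervals, and say whether cell types were tested separately. If the positive controls still fail, try ChromBPNet variant scores, and meanwhile call the result inconclusive.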